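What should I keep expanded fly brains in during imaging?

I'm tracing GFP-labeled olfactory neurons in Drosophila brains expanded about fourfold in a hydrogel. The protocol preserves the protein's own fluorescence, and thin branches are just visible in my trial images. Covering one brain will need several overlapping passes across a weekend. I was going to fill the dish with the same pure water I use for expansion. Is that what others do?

I would use water containing 1% (w/w) EDTP, also called Quadrol. Dissolve 10 g in 990 g of water, and use it for both the expansion washes and the dish so that it stays in the gel.

Expansion has already spread your GFP thinly. Every pass bleaches some, and more fades simply from spending the weekend at room temperature. In plain water, branches that are barely visible now may vanish and be mistaken for real endings. EDTP boosts the fluorescence and helps it last, though it won't stop the decline entirely, so keep exposures short.

Measure the expansion factor in the new solution, since your pure-water value may not carry over. How much protection you get over days is also uncertain. Put spare gels through the weekend schedule in EDTP, plain water and water adjusted to the EDTP solution's pH. Take the first image once they have equilibrated, subtract background, and divide ending by starting intensity. For the real brain, finish by returning to the first field to see whether its finest branches survive.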